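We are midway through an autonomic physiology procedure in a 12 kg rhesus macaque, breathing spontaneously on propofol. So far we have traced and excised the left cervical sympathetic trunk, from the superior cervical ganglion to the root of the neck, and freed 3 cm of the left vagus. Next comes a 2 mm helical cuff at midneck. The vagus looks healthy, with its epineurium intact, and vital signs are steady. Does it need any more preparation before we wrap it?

No, leave the epineurium intact and place the cuff as usual. Extra dissection is warranted in a rhesus when the sympathetic trunk lies against the vagus or is fused with it, because the coils could then enclose both. You have already traced and removed that trunk across the whole cuff site. There is nothing left to separate, and opening the vagus would only endanger its fascicles.

Wrap the two contacts, then the anchor, and leave slack in the lead. Check for an impedance of about 2.4 ± 1 kΩ at 1 kHz.

Then do the routine functional check. Use biphasic pulses of 100 µs per phase at 30 Hz for 30 seconds, with at least 30 quiet seconds before and afterward. Begin at 0.2 mA and increase until breathing reproducibly slows by over 20%, which often takes about 1 mA. A nearly unchanged heart rate is no reason to go higher. Once the respiratory response repeats and the coils sit comfortably, you can close.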